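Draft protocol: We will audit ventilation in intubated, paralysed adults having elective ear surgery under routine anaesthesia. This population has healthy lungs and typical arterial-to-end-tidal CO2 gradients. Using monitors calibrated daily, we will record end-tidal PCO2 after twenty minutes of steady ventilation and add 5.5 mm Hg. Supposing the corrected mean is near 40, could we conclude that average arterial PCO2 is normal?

Comments: Daily calibration disposes of the concern about monitor drift.

A constant is standing in for a gap, which is risky wherever that gap varies with the subject or the sampling. In ARDS it varies widely, probably in part because slow lung units empty incompletely. There, a 10-second inspiratory hold and a 4-second expiration remove the average gap and reduce scatter.

For the constant to mislead, however, your patients' gaps would have to depart from the usual one. Under routine anaesthesia with typical gradients, the hold improves only bias, and adding 5–6 does about as well. Your conclusion would stand, so proceed as drafted.

1. Record the ordinary end-tidal value at twenty minutes.
2. Add 5.5 mm Hg.
3. Report the mean and its confidence interval as estimated arterial PCO2.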